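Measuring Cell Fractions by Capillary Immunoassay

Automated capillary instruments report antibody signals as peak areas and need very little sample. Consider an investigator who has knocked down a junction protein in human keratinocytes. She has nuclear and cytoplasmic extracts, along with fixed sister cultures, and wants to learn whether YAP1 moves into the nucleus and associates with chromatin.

Any detector sees only what extraction preserves. Ordinary fractions serve for localization, provided immunofluorescence agrees. That comparison matters because YAP1 washout differs unpredictably among laboratories.

When nuclear staining accompanies a mostly soluble signal, or chromatin must withstand harsh washing, stabilize complexes before lysis. Expose intact cells to the reducible crosslinker DSP at 1 mM for 30 minutes, then quench with Tris. Extraction in 6 M guanidine now removes most background while sparing chromatin-associated YAP1. Rinse thoroughly and cleave with DTT. Support comes mainly from qualitative blots, so verify actin removal and run uncrosslinked samples alongside.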